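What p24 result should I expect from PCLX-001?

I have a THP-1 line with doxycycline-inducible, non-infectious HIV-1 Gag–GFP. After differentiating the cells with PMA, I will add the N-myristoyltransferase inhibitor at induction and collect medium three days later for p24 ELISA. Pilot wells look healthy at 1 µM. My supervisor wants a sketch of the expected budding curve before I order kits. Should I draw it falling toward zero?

Best answer: Draw two curves, with total supernatant p24 rising and particle-associated Gag falling. Budding needs myristoylation, but Gag that cannot assemble apparently still leaves the cell in soluble form, and the ELISA counts it. In cells like yours, p24 can roughly triple while particles become undetectable.

To measure both, first confirm that your dose lowers incorporation of a clickable myristate analog without lowering viability, because dying cells also spill Gag. Clear the medium at 3,000 g for 10 minutes and save an aliquot for ELISA. Spin the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions of each pellet for Gag, and blot the lysates too.

Divide each treated value by its matched vehicle value. Higher total p24 with less pelleted Gag and steady cellular Gag points to blocked assembly with soluble release.

The threefold figure rests on one engineered line, and the soluble form is inferred. You can check it by assaying the layer above the cushion.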